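Boil bacterial spores and they release dipicolinic acid, which absorbs ultraviolet light at 270 nm. Yet mutants with almost none can read high against buffer, because something unidentified absorbs there too. It takes an unboiled control and a more selective assay to uncover the defect.

Chemists measuring fecal metabolites by NMR meet a similar difficulty. Beneath their narrow peaks can lie a broad signal, probably from large molecules that survive extraction, and it inflates the calculated concentrations. Both samples bring their own background to the very place where the target is read.

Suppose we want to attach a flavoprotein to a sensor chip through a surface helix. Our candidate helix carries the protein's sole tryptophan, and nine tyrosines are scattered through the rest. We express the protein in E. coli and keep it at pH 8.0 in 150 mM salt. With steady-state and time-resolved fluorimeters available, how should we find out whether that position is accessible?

We need one residue's signal from a molecule with several possible emitters, and a detector can't sort overlapping light by origin. The customary choice, excitation at 295 nm, excludes only neutral tyrosine. Some protein tyrosines ionize around pH 8, absorb there and emit at 340-345 nm. Like the spores' unknown absorber, they could supply just the reading we hope for, and we would try to tether a buried site.

Our equivalent of the unboiled control is a variant without tryptophan, measured at identical concentration, pH and settings before we interpret any peak or quenching slope. If it is dark, ordinary analysis applies. If it glows, probably through tyrosinate, we need the selective assay, since no cleanup removes a protein's own residues. Grow a tryptophan auxotroph, wash it, starve it for about 30 minutes and add 7-azatryptophan before induction. Confirm activity, then probe the site with 310 nm light, detecting near 380 nm.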